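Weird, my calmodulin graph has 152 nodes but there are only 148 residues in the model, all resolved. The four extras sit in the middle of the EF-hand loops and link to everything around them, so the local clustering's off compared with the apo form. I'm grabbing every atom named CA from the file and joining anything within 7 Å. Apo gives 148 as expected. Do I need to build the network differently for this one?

Those four extras are the calcium ions, one per EF-hand. Calcium has the atom name CA, just like an alpha carbon, so your selection picks up both. The 7 Å method is fine, and only the selection needs changing.

Keep atoms named CA whose element is carbon, or use "protein and name CA" in MDAnalysis or VMD. Filtering to ATOM records usually works too, but can drop modified residues stored as HETATM, such as calmodulin's trimethyllysine. Rebuild, confirm that you have 148 nodes, and add a check that node and residue counts match.

Then recalculate the clustering. Expect some differences from apo to remain, because calcium binding really does rearrange the loops and open both lobes. If you later want to study the coordination itself, add the ions as a separate node type, linked to oxygens within about 3 Å, and keep the protein-only graphs for the apo comparison.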